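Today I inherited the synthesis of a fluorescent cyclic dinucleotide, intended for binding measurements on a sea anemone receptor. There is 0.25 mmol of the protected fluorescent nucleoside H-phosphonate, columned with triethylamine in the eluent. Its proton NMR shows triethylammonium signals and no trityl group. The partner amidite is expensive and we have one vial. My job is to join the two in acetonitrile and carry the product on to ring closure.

The usual move with a free hydroxyl is to add amidite and activator directly, but that assumes the nucleoside is in solution. Triethylammonium H-phosphonates can be nearly insoluble in acetonitrile. I could spend the whole vial trying pyridinium trifluoroacetate and ethylthiotetrazole without touching the cause. I will therefore run the acid and pyridine treatment despite having nothing to detritylate. It may work by generating the H-phosphonic acid form, although the real species after adding pyridine is uncertain.

1. I will confirm that the fluorophore and protecting groups can survive brief acid exposure.
2. I will take the salt up in 3 mL dichloromethane, add 45 µL water (10 equivalents) and 3 mL of 6% dichloroacetic acid in dichloromethane (about 9 equivalents), and stir for 10 minutes.
3. Next comes 4.5 mmol pyridine, two per acid.
4. I will remove the solvent, then evaporate from anhydrous acetonitrile three times. An extraction or column could bring back the original salt or take away the pyridinium dichloroacetate that probably promotes coupling, so I will do neither.
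5. The residue should dissolve in about 0.63 mL anhydrous acetonitrile, giving 0.4 M. This is my main checkpoint, and the amidite stays sealed until it passes.
6. I will add 0.325 mmol amidite in acetonitrile to make 2.5 mL and stir for 10 minutes at room temperature, adding no activator.
7. By phosphorus NMR, I expect phosphite triester around 140 ppm and surviving H-phosphonate around 0–6 ppm. If the reaction stalls with solid present, I will work on dissolution first.
8. I will oxidize with 0.75 mmol tert-butyl hydroperoxide for 30 minutes, then quench, detritylate and cyclize normally.

There is little evidence on how much skipping the treatment costs, and co-solvents are unproven substitutes. Should a few milligrams of untreated salt dissolve easily at 0.1 M, I can try both routes in miniature before dropping it.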